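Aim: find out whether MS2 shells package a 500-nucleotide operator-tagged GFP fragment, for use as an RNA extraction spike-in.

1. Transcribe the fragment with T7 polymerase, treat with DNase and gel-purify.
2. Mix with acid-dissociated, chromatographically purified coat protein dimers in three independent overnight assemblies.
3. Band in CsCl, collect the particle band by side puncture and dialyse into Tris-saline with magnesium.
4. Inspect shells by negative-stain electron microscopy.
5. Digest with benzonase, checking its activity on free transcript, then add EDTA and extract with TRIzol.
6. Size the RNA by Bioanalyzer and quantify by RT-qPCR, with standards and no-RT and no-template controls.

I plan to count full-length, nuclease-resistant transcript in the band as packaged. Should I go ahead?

RT-qPCR responds to any amplifiable copy of the target, so we need to consider how one could reach the last tube if every shell were empty.

Leftover template DNA is one route, but it would have to survive DNase, gel purification, benzonase and TRIzol, and the no-RT control would then expose it. Coat protein can bring along RNA from its source, but these dimers have been dissociated and purified, and stray RNA should not give both a 500-nucleotide peak and a GFP-specific signal. Short protected fragments could amplify, but the Bioanalyzer distinguishes them from intact transcript.

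The more serious alternative is RNA stuck outside shells or caught in protein aggregates. Electron microscopy alone cannot settle this, because coat protein can form empty shells. However, concentrated CsCl disrupts most electrostatic sticking, and free RNA is much denser than the particles. A dimer bound to the operator would protect only a short hairpin, leaving the rest open to benzonase. An aggregate would have to survive the salt, band with the shells and shield the whole transcript, while going unnoticed on the grids. That seems unlikely to explain a substantial signal.

Could the digestion simply fail? Carried-over CsCl would inhibit benzonase, but we dialyse it away, supply magnesium and check activity on free transcript. We could also lose a true signal if the enzyme attacked RNA as the shells opened, but EDTA first removes the available magnesium, and TRIzol denatures the nuclease along with the coat. Benzonase is too large to pass through the pores of intact shells.

I would go ahead as planned. The risk of mistaking external RNA for cargo looks low, and I am fairly confident that full-length, nuclease-resistant transcript from a band of visible shells can be counted as packaged.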